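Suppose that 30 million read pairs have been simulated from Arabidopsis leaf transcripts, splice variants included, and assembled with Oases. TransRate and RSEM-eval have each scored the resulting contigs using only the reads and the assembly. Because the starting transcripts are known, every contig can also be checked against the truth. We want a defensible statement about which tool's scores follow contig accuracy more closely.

Consider a splice variant whose sequence lies wholly within a longer one, with both assembled correctly. Every read from the short contig also fits the long one. Probabilistic assignment can give the long contig all those reads, leaving the short one with perfect sequence and a bottom score.

Repeated across genes, this places many contigs high in accuracy rank and low in score rank. Spearman correlation penalises exactly such disagreements, and the penalty need not be equal between tools. Hence an overall lead may reflect handling of redundancy, and may reverse among the remaining contigs. The procedure must expose both comparisons.

1. Pair contigs and transcripts by reciprocal best alignment. Set P = correct bases/contig length, R = correct bases/transcript length, and F = 2PR/(P + R). Tally unpaired contigs separately, as they are not necessarily wrong.

2. Graph each score against F, looking for a floor that stretches to high accuracy.

3. Flag TransRate's minimum value. For RSEM-eval, begin with impact scores at or below zero and check that boundary against assigned reads. Clamp scores only for display.

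4. Verify that accurate flagged contigs have almost no reads and lie within others, since misassembly also produces bottom scores.

5. Compute each tool's Spearman correlation over all paired contigs, with ties given average ranks.

6. Remove the union of the flagged sets and recompute both on the identical remaining rows.

7. Present the analyses together, each with its contig count, correlations, and difference with a paired bootstrap interval. Include the flagging rules and totals per tool.

The first analysis describes the scores as delivered. The second describes grading among read-supported contigs, and cannot stand alone because the scores selected its rows. Name a winner only if both agree, and otherwise conclude that the ranking hinges on bottom-scored contigs. Evidence for how widely reversals occur is thin, so try another assembler before generalising.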